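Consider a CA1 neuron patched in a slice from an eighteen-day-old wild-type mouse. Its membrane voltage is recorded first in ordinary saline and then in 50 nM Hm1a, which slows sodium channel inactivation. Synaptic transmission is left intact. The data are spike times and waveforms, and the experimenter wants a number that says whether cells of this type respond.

Begin with how a spike arises. A synaptic input produces a peak voltage with mean m and roughly Gaussian scatter s. The cell fires if that peak exceeds threshold T, so p = Φ((m − T)/s), where Φ is the cumulative normal distribution.

An activator can lower T or amplify the input. If it closes the gap by a small amount d, then Δp ≈ (d/s)φ((m − T)/s), where φ is the normal density. This is greatest at m = T, which means p = 0.5. Changing the stimulus also changes m, so the intensity must stay fixed.

Spike counts during long somatic steps depend heavily on afterhyperpolarization and adaptation, and probably bypass dendritic amplification. They can therefore stay flat despite a real d.

The procedure follows. Hold the cell near −60 mV, tune Schaffer collateral shocks to give four to six spikes in ten at 1 Hz, add Hm1a, and repeat unchanged. Average Δp across cells and compare it with time-matched vehicle, since ten trials leave a single-cell standard error near 0.22.

Nothing here requires an interneuron. Expect a rise in wild-type pyramidal cells as well as oriens cells, even with inhibition intact.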